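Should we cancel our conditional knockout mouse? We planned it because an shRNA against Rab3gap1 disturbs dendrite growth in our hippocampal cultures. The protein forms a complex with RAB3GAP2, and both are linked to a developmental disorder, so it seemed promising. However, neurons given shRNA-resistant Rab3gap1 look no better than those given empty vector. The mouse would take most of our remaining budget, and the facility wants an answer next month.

Use that month to try rescuing with RAB3GAP1 and RAB3GAP2 together. Your present result cannot carry this decision. An off-target shRNA would produce it, but so could a specific shRNA followed by an add-back that never assembles. A subunit made without enough partner may aggregate or be degraded, and leaving the partner's gene alone does not ensure a sufficient supply.

Plate sister cultures for non-targeting control and for shRNA with each of four additions: empty vector, resistant RAB3GAP1, RAB3GAP2, and the two combined. Use the same neuronal promoter for both. Cover several RAB3GAP1 doses in the combined wells, since slightly too little can give only partial recovery. Add partner-only and combined wells without shRNA to catch overexpression effects, and knock down Rab3gap2 separately.

If only the combination brings dendrites near control, and partner knockdown resembles your phenotype, the rationale for the mouse stands. If the combination fails despite both proteins being soluble, I would postpone the order. Direct evidence for this sort of rescue failure is limited, which is why I would test it in your cultures first.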